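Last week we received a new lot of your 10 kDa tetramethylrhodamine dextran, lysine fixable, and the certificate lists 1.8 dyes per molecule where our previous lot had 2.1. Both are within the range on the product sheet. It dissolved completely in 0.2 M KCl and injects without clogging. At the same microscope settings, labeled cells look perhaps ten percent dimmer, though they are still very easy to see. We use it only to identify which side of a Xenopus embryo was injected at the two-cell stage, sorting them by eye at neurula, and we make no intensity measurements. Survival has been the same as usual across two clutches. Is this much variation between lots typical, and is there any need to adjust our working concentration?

Yes, that much variation is normal, and there is no need to change your working concentration. Dye attachment varies a little between batches, which is why the specification is a range. Going from 2.1 to 1.8 dyes per molecule means about 14% less dye, which fits the slight dimming you see.

For sorting neurulae by eye, the injected side only needs to be obvious, and yours is. With clean injections and normal survival in two clutches, you have already done the checks that matter. Note the new lot number in your records, keep aliquots frozen and protected from light, and carry on as usual.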